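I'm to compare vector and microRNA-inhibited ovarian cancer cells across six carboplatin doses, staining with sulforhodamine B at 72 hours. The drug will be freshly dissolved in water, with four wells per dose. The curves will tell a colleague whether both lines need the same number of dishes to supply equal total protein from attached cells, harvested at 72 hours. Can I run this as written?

The usual worry with platinum drugs is reaction with DMSO, but our stock is aqueous.

What catches my eye is a single early look at a slow process. Glioma cultures with and without a stemness gene can look alike in serum for weeks before one regrows spheres. Carboplatin curves can likewise overlap at three days and separate widely at five, probably because doomed cells still stain.

For that to mislead me, though, I would have to use the early signal to infer eventual survival. My colleague needs to know how much attached protein exists at 72 hours, which is exactly what I'll measure. Cells destined to die on day five will be in the lysate just as they are in my stain.

I'll run it unchanged, subtract blanks, and pass on each line's 72-hour protein signal at each dose for working out dish numbers.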